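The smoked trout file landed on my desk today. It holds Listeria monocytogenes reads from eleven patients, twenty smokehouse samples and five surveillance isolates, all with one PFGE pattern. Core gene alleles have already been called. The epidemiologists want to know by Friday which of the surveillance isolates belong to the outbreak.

I can't settle this by counting alleles. A lineage can reach unconnected producers, so an outsider may be closer to some members than they are to each other. A seven-allele cutoff could admit it, as could UPGMA, which assumes equal evolutionary rates. I'll build a neighbor-joining tree from combined assembly-based and assembly-free calls, rooted on the same sequence type with another PFGE pattern. Isolates inside the clade of smokehouse samples and linked patients count provisionally. That tree isn't guaranteed either, so I'll confirm with whole-genome MLST and exposure histories, however small the distances.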